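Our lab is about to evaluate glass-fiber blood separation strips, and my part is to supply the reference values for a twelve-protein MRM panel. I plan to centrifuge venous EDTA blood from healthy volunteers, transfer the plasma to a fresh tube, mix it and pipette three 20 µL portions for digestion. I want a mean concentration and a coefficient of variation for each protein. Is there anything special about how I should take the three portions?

No, ordinary pipetting is right for your part. Sampling position becomes a problem when plasma has run along one of those strips and dried. There, the first 5 mm ahead of the red cells yields roughly double the protein per area of the next 15 mm. Whoever handles the strips will need a consistent cut, about 5 to 20 mm out on the design where this is established, followed by a total protein correction.

Your portions come from centrifuged plasma that has been transferred and mixed. A well-mixed liquid has the same composition throughout, so the first 20 µL represents the tube as well as the third does. There is no portion to discard, and there are no strip-to-strip offsets to correct.

Avoid disturbing the cell layer during the transfer, mix gently and take the three portions with a calibrated pipette. Add your internal standards and digest as you normally would. For each protein, report the mean concentration and the CV, calculated as 100 times the standard deviation divided by the mean.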